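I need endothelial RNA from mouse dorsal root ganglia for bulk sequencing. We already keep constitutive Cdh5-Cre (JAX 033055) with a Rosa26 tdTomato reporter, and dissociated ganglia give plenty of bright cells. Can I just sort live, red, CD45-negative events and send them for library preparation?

Add a CD31-positive gate. Excluding CD45 removes labeled leukocytes, but this driver also recombines in almost all lumbar dorsal root and nodose neurons, so your sort could collect neuronal RNA. Cre is probably expressed briefly in the embryonic sensory lineage, leaving a permanent mark, while sympathetic stellate neurons stay negative. Support comes from only one Rosa26 allele, so first stain intact ganglion sections from a few adults for NeuN and CD31 and count red neurons. Alternatively, Tie2-Cre spares dorsal root neurons, though you would still need your CD45 exclusion.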